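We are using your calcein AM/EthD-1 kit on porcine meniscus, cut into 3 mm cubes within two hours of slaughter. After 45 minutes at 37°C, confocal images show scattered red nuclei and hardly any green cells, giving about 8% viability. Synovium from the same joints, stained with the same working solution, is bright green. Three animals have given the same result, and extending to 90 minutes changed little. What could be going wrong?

Most likely the cells are alive and calcein AM isn't reaching them. It can penetrate dense fibrocartilage poorly, even in small cubes with longer staining, while EthD-1 still labels dead cells. Your synovium shows that the reagents work, but it is much looser tissue.

Loosen the matrix with 1 mg/mL Collagenase P in serum-free medium for one hour at 37°C, then stain for one hour at 37°C in 5 to 10 µM calcein AM with 2 µM EthD-1, also serum-free. This is an intervertebral disc recipe and may need adjusting for meniscus, so compare fresh cubes with and without digestion. Add Hoechst, since nuclei with neither red nor green signal suggest incomplete staining. Include ethanol-killed cubes treated both ways to check how deep you can detect dead cells and whether digestion removes them. If you must preserve the matrix, try rocking in the dyes for two hours at 4°C, then one at 37°C.

The next possibility is that you are imaging cells killed by cutting. Meniscus scatters light so strongly that the confocal may see little beyond this damaged layer. Cut 0.5 to 1 mm slices with single strokes of a fresh, wet razor blade, keeping one natural surface. Take stacks through both that surface and a cut face. Green cells beneath the natural surface, or increasing with depth, point to cutting damage. Exclude that zone from counts, often the first 50 to 100 µm.

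True death is unlikely within two hours unless the tissue dried out. If results remain unclear, incubate a fresh cube in 0.5 mg/mL MTT for three hours at 37°C, then cryosection and counterstain with DAPI. Live cells will contain purple formazan.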